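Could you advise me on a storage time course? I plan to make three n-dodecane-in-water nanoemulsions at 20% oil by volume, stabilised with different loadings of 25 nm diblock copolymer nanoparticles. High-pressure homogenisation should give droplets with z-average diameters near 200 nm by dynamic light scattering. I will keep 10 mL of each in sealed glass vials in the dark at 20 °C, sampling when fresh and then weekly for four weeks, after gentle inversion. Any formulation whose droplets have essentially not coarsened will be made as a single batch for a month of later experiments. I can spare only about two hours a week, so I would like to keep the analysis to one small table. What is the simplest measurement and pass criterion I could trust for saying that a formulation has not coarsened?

Your obvious choice is a steady z-average, so the question is whether a coarsening emulsion could also give you one.

Strongly adsorbed nanoparticles should resist coalescence, sealed vials limit evaporation, and inversion redisperses ordinary cream. Flocculation could raise the reading without true coarsening, but that would only make you reject a doubtful formulation.

Ostwald ripening is harder to dismiss. Dodecane is barely soluble in water, but 200 nm droplets have a high Laplace pressure, and a particle shell has gaps through which oil can pass. Small droplets could shrink, or leave collapsed shells and free nanoparticles, while a few grow to micrometres. One 2 µm droplet holds the oil of (2000/200)³ = 1000 original droplets, so rare large ones can matter.

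Would light scattering catch them? It is very sensitive to modest growth, but micrometre droplets scatter mainly forwards, are poorly represented at the usual detection angles, and can cream before you withdraw a sample. The z-average could therefore stay level, or even fall, while appreciable oil moves into large droplets. The polydispersity index may warn you, but it comes from the same signal.

A volume-weighted distribution from laser diffraction or analytical centrifugation would address this, but an ordinary microscope is simpler. Your original droplets are too small to resolve clearly, whereas those you might miss are easy to see.

I would therefore pair each weekly light scattering measurement with a quick microscope count, taking both samples immediately after inversion. Use a fixed dilution and chamber depth, and count droplets above 1 µm in five fields, including the plane just under the coverslip where they collect. Your table needs only z-average, polydispersity and count, and three samples should fit within two hours.

Pass a formulation only if, throughout the four weeks, its z-average stays within 10% of the fresh value in either direction, its polydispersity rises by no more than 0.05, and its count shows no sustained rise beyond the fresh sample's field-to-field scatter. These are practical tolerances. I cannot predict which loading will pass, but I would be fairly confident in one that did, and considerably less so on z-average alone.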